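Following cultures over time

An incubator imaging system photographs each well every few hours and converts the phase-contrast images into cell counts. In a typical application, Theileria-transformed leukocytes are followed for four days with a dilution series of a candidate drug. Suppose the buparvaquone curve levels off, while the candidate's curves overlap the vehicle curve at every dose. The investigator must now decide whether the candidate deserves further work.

Overlapping curves are commonly read as inactivity, yet the instrument has counted only leukocytes. These can maintain their normal growth rate for days after losing about as much parasite material as buparvaquone would remove. Extra time points cannot reveal that loss. A flattened curve is ambiguous too, since direct toxicity also stops growth.

Pair the recording with a parasite endpoint at every dose. Fix a parallel plate at 48 hours, including vehicle and buparvaquone (50 ng/mL), and apply DAPI and a parasite nuclear stain. Enumerate parasite nuclei in a minimum of 50 leukocytes per condition, repeating for three experiments. Compute 1 − T/V, where T and V are treated and vehicle nuclei per cell, and graph this against relative leukocyte number.

A decrease beyond control scatter, such as three standard deviations, indicates activity even when growth is untouched. If growth also falls, examine toxicity in uninfected leukocytes. Host-sparing activity has been documented only narrowly, in culture, so verify it in another infected line and do not equate it with cure.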